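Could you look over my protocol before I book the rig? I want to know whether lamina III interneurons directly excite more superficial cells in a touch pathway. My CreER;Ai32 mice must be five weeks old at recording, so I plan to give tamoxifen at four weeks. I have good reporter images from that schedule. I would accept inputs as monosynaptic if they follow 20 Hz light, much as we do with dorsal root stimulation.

Most people would confirm the fluorescence and go straight to patching targets. On your schedule that risks false negatives, because a week of expression may supply only around ten picoamps, far too little for a brief flash to trigger spikes.

Give tamoxifen at postnatal day 14 instead. You keep your recording age and gain the three weeks that photocurrent needs to grow roughly tenfold or more. Only one line underpins that timing, so plot your own peak currents against induction interval, using 500 ms steps at −70 mV. Then keep the interval fixed.

Next, drop the 20 Hz requirement. Constitutive Nts-Cre cells in intact cord manage 0.1 Hz but frequently miss at 2 Hz, although calretinin and parvalbumin cells in slices, lit differently, keep up at 10 Hz. Why remains untested. Check your cells' spike probability and jitter at all three rates, from rest, on your rig.

Once they fire dependably, map with ten 5 ms pulses at 0.1 Hz. Seek brief, fixed latencies and confirm with tetrodotoxin plus 4-aminopyridine.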